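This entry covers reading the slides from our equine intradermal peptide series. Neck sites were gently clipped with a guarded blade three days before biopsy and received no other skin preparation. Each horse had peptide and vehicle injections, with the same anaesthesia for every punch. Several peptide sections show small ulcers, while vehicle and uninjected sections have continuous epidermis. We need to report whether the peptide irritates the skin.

1. Read the preparation record, because shaving and antiseptic scrubbing can leave normal-looking horse skin microscopically ulcerated for days. These sites were only clipped and their controls are intact, so that concern does not apply.
2. Grade the slides under code as usual, so that expectations cannot influence the scores.
3. Compare peptide with vehicle within each horse, since both share the needle injury and handling.
4. Report a consistent excess of ulcers as local irritation from the peptide, because it is the only systematic difference between those sites.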